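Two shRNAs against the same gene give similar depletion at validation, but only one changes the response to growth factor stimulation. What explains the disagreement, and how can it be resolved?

The likeliest explanation is an off-target effect of the hairpin that changes the response, usually through its seed sequence repressing other transcripts. Treat the phenotype as unconfirmed for now, although two other explanations could make it real.

One is that depletion is less similar than it looks. Equal mRNA loss can conceal different protein levels, and 75% versus 90% depletion may straddle a functional threshold. Blot both lines against a dilution series of control lysate, under the actual starvation and stimulation conditions. The other is that the hairpins hit different isoforms. Map both target sites and the qPCR amplicon onto the expressed transcripts, then measure isoforms separately if coverage differs. These checks take only days, so do them first.

The decisive experiment is rescue. Express an shRNA-resistant cDNA at near-endogenous levels, using silent mutations in the target site or just the coding sequence if the hairpin targets the 3′ UTR. Put it and an empty vector into both control and knockdown cells. Restoration of the response supports an on-target effect. Failure is less conclusive, because the isoform or expression level could be wrong.

In parallel, test two new hairpins or siRNAs with different seeds. Use freshly transduced pools at matched, low MOI, which also removes clonal variation and differences in viral load. Keep density and starvation identical, and measure an early signal, such as phospho-ERK or phospho-AKT at 5 to 15 minutes, across several growth factor doses. Check receptor abundance too, since an off-target hit there could explain everything.

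If rescue is impractical, use CRISPR knockout, or CRISPRi if the gene is essential. Putting the active hairpin into knockout cells is especially telling, because any effect that persists without the target must be off-target. If independent reagents deplete the protein equally well and leave the response intact, drop that hairpin and conclude that this degree of depletion has no detectable effect.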